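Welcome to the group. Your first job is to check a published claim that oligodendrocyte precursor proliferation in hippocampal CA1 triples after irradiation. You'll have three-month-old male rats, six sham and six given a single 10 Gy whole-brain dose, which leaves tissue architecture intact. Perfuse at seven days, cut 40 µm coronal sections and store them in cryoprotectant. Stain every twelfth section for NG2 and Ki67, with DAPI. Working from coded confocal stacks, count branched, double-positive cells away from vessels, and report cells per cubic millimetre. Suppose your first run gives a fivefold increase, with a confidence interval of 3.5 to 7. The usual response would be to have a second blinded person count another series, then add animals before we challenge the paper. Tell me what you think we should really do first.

The interval excludes three, but the published estimate has its own uncertainty, so the two results may not conflict. Before that comparison matters, the count has to represent proliferating oligodendrocyte precursors. A second observer would test scoring consistency, although coding already limits bias, and more rats would improve precision. Neither would expose a wrongly identified cell type.

Tissue shrinkage could raise cells per cubic millimetre, but turning threefold into fivefold would require a 40% volume loss, which is implausible with intact architecture. Pericytes express NG2, but requiring branched cells away from vessels largely removes them. Ki67 can persist in some damaged cells that have stalled in the cycle, so it does not prove completed division. That limits the interpretation, but would not by itself explain a discrepancy with another count of cycling cells.

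Microglia are harder to dismiss. They are branched, lie away from vessels and can enter the cycle after injury, and activated microglia and macrophages can become NG2 positive. A week after 10 Gy, such activation is plausible even without structural damage. These cells could meet every counting criterion, as could a Ki67-positive microglial nucleus closely wrapped by precursor processes. They would also appear mainly in irradiated animals, inflating the ratio in a way that every recount would reproduce. This is only a risk, but it bears directly on the claim, and the stored sections allow it to be tested without new animals.

The first step should be to stain a spare series from all twelve rats for NG2 and Ki67 together with the lineage marker Olig2 and the myeloid marker Iba1. With the stacks still coded, recalculate the increase using only cells whose Ki67-positive nucleus contains Olig2 and which lack Iba1. Confidence is high that this is the most useful next experiment, although whether the fivefold figure will fall remains open.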